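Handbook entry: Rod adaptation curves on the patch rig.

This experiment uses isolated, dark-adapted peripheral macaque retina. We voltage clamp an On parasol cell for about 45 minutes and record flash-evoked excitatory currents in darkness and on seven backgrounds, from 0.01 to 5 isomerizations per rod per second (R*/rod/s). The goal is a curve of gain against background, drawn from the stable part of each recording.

1. **Finish all dark measurements first, on fresh tissue.** Use several flash strengths, because the circuit suppresses weak responses in darkness.
2. **Immediately measure gain at 0.05 R*/rod/s.** Weak responses scale linearly here, making it a useful reference. The level is a working choice, so confirm that halving the flash halves the response.
3. **Repeat that reference, with identical flashes, after every background.** Darkness cannot do this job. Exposure appears to weaken the suppression even with negligible bleaching, so inflated dark responses can hide rundown.
4. **Scale test flashes to give similar, unsaturated responses.** Saturation would understate gain, which is the baseline-subtracted response divided by flash strength.
5. **Let reference gain plateau, then exclude stretches with persistent shifts beyond trial-to-trial uncertainty.** Waiting separates recovery from drift.
6. **Report gain relative to the reference.** Any dark normalization must use only the opening block, with its flash strength stated, because later blocks can bias the curve downward.
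7. **Fit G = Gmax/(1 + I/I0), leaving Gmax free.** Here I is the background and I0 halves gain. Dark gain lies slightly below the maximum, so it cannot anchor the fit.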